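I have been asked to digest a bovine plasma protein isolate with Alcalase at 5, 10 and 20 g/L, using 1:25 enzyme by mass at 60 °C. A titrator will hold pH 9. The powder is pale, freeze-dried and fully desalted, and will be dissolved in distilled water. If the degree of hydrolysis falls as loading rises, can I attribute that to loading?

Greater acidification in the richer mixtures would be most people's worry, but the titrator prevents it. What catches my attention is that adding more material also adds more of anything it contains, and such passengers can suppress a reaction. In citrated plasma, small solutes take about a third off measured hydrolysis even at 5 g/L, and produce a false protein effect.

That requires small solutes to be present, and desalting has already removed them from my powder. A reproducible decline would be a loading effect, although that alone would not establish its mechanism. Dialysis has nothing left to do here. I will dissolve the isolate, measure protein, dilute to the three loadings and dose the enzyme as planned.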